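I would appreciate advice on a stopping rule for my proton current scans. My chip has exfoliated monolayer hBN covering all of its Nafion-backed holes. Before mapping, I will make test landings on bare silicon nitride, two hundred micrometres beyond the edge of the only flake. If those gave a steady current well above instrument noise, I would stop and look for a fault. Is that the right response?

Yes, it is. Sound devices can show current over the support where an hBN wrinkle connects the landing site to a Nafion-backed hole. Your test sites have no crystal on them and lie far from the flake, so tracing wrinkles would explain nothing. Intact, bare nitride should block the current.

Read each landing once it has settled. If it stays within the noise, begin mapping. If it remains high, stop and check for cracked nitride, stray Nafion or liquid on the top face, and electrical leakage in the holder.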